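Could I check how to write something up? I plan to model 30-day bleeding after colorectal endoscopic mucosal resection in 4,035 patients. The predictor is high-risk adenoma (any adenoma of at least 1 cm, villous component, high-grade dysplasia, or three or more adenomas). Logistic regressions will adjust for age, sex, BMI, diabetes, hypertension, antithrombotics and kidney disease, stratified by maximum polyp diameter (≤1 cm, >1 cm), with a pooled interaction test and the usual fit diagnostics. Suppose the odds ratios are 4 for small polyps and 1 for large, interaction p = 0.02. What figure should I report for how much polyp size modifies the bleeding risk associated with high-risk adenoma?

Let's draw the four groups and ask who can be in each. Above 1 cm, anyone whose largest polyp is an adenoma is automatically high risk. Our reference group can therefore contain only people whose large polyps are not adenomas, such as hyperplastic or other serrated lesions, plus any miscoded records. The odds ratio of 1 compares large adenomas with that probably small, selected group, and both have large resection wounds.

Now we look at 1 cm and below. Here patients become high risk through villous histology, high-grade dysplasia, three or more adenomas, or an adenoma of exactly 1 cm. Endoscopists often round to 10 mm, so that last group may be substantial. We are then comparing people with larger or more numerous wounds against people with mostly one or two smaller ones. Neither diameter within the stratum nor resection count is among our adjustments.

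Could that explain a fourfold contrast? Suppose bleeding depends only on wound size and number, with histology doing nothing. We would expect an elevated odds ratio in the small stratum and one nearer 1 in the large stratum, just as you describe. We cannot say that this explains all of it, but the exposure clearly means different things in the two strata. Neither p = 0.02 nor good fit diagnostics can detect that, and moving the 1 cm polyps across the boundary fixes only part of it.

So we should report no figure from this model as effect modification by size. The ratio of odds ratios is arithmetically 4, or 0.25 for large versus small, but it divides two different comparisons. We should refit with continuous diameter, number of resections and advanced histology as separate predictors, defining histology without size. We can then report the histology-by-diameter interaction with its confidence interval and the patient and bleeding counts behind it.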